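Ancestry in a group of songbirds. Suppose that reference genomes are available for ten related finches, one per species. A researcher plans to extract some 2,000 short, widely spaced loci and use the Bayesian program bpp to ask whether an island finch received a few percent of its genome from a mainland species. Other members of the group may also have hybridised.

Data like these arise because genome projects usually sequence one individual and publish one sequence to represent its species. The tempting analysis takes the donor, the recipient and one relative, since three species run quickly.

For weak introgression, however, such data can give strong support with three species and strong rejection with the whole clade. The verdict can also turn on which other gene-flow events are modelled. Other triplets and summary tests offer no protection, as they can all favour an event that the full analysis rejects. This behaviour is documented for one weak event in Drosophila protein-coding loci. Its cause is unknown, and birds should not be presumed exempt.

Proceed as follows, allowing several days for each large run.

1. Assign the loci randomly to two halves, and use the same priors throughout.
2. With one half, fit the triplet, about five species and all ten. The ten-species fit matters most, because small sets can agree with one another and still conflict with it.
3. Fit each larger set with and without the other major events, retaining the lineages involved in both versions.
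4. Read each Bayes factor for the island event as support above 100, rejection at 0.01 or below, and inconclusive in between.
5. If verdicts conflict or remain inconclusive, report the event as unresolved. Otherwise, confirm the verdict on the second half before reporting it.

The procedure has not been compared with alternatives. It can expose instability, but it cannot explain it or rule out a bias common to every run.

For an unresolved event, first try ancestral branches and an unsampled donor, keeping the island finch's closest relatives. Then consider several phased individuals per species, especially the recipient, though neither step is a proven cure. Credit the island finch with mainland ancestry only when support withstands changes of both species and model.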